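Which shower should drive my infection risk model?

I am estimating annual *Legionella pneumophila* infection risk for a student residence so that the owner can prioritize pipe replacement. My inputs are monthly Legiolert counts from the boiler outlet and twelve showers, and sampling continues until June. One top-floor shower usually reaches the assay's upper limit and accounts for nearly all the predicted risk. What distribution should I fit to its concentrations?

Best answer: Those counts come from wells turning brown or cloudy, which other bacteria can also cause. One such organism living in that shower could saturate its trays monthly, even while the boiler's positives are real.

Before fitting anything, test randomly selected large and small positive wells from every tray by *L. pneumophila*-specific PCR under BSL-2 containment. If all confirm, keep the count. If any fail, test the remainder and recalculate from confirmed wells, or call the tray unquantifiable. Where trays were discarded, mark the values presumptive and resample. Meanwhile, do not assume the shower is safe.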